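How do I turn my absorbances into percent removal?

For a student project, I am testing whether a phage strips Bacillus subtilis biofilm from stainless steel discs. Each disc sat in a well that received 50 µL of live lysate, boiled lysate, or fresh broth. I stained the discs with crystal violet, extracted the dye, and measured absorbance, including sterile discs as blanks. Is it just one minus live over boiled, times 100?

Put the broth discs in the denominator. Boiled lysate may thicken biofilm on its own, which would inflate your removal figure or disguise an increase caused by live phage. Were it to double the staining, a useless phage would score 50% removal.

After subtracting blanks, average each group within a run and use 100 × (1 − live/broth). Report 100 × (1 − boiled/broth) as a second treatment. A negative answer means biofilm increased. People get conflicting results with heated lysates, so see whether your own boiled/broth ratio departs from one across repeats.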